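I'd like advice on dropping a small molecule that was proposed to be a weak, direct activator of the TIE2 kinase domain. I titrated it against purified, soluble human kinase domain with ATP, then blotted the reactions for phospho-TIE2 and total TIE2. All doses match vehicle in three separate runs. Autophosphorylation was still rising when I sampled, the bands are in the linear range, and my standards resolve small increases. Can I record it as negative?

Yes. Blots can miss weak TIE2 agonists in confluent cells, where a little activated receptor at junctions gets mixed with a large unresponsive remainder. That situation calls for staining and measuring phospho-TIE2 over total TIE2 at the contacts. Your enzyme is purified and in solution, so there is no localized pool to lose.

Quantify the blots normally: subtract background, divide phospho by total, and compare each dose with vehicle, using runs as replicates. Report no detectable activation of the isolated kinase domain over that concentration range, and state your detection limit.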